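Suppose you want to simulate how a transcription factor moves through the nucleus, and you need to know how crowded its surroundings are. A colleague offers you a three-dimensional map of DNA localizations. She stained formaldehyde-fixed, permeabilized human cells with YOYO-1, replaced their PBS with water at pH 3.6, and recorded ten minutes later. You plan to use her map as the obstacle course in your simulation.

Your obstacles would be too tightly packed. You might expect water to swell nuclei, yet sudden acidification removes roughly 40% of their volume despite fixation, raising density about 1.7-fold. That estimate is thinly supported, so check it by imaging the same nuclei before and after. Stretching the map may not recover the gaps. Ask her to seal new samples in fresh PBS with 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose. Drifting toward pH 3.7 over three to five hours distorts far less and gives cleaner localizations.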